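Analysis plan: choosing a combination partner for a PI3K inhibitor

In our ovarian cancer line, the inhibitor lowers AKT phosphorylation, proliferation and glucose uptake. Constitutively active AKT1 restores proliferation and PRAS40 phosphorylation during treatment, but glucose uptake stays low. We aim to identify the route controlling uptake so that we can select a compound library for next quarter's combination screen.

Calling uptake AKT-independent now could send the entire screen after the wrong targets. The construct replaces only AKT1, leaving AKT2 and AKT3 suppressed. PRAS40 is a shared substrate, so its recovery cannot vouch for their functions. Library selection will therefore follow these tests.

1. We will establish which isoforms are expressed and inhibited.
2. We will apply MK-2206 and capivasertib separately, without the PI3K inhibitor. Reduced uptake with both will implicate the family.
3. We will deplete the shared activator PDPK1 and check whether uptake falls, recognizing that it also activates other kinases.
4. As the central test, we will knock down each isoform, verify that the others are spared, and measure proliferation and uptake together. If single knockdowns do nothing, we will combine them.
5. We will express any implicated isoform in active form during treatment.

If uptake follows another isoform, the library will cover its effectors, provisionally until rescue succeeds. We will look outside AKT if verified family-wide inhibition spares uptake or restoring all relevant isoforms fails.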